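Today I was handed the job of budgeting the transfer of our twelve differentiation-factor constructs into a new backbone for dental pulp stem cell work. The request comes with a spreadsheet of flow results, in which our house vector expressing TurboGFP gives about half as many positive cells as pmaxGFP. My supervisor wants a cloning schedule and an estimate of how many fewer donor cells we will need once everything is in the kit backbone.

The saving depends on how much of that advantage would travel with the backbone. Our factors will replace the kit's GFP, so any benefit from that protein will be lost. It could be substantial: exchanging this aggregating GFP for its nonaggregating relative TurboGFP reduces brightness and pushes weak expressers below the gate. I could rebuild twelve constructs and gain nothing.

I will therefore budget for one clone first, so that I can compare the backbones with an identical reporter.

1. I will put our TurboGFP insert, with its own translation start context, into the kit backbone.
2. I will check the maps so that its position matches. A first cistron yields about two-thirds of monocistronic expression, and an IRES-driven second one yields roughly a third of the first.
3. Our pulp cells will receive equimolar house vector (A), new clone (B) or pmaxGFP (C), with a nonfluorescent plasmid for the gate. I will schedule separate days, as density, passaging and reagent can change the outcome twofold.
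4. For percentage and intensity, I will split each day's result as A/C = (A/B) × (B/C). Only A/B, the vector's share, belongs in the case for switching. B/C is the reporter's share.
5. If A and B are level beneath C, the insert explains the spreadsheet, and I will recommend canceling the transfer. If B beats A, I will test the promoter and intron before committing to it.
6. Before turning percentages into donor cell numbers, I will inspect the histograms. If positives merge with negatives, the count partly reflects visibility. Promising that more cells receive DNA would require an uptake assay, such as plasmid qPCR on isolated nuclei.

I can't shortcut this with an assumed discount for TurboGFP, because the evidence is too narrow to supply one. My reply today will say that the savings estimate has to wait for A/B.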